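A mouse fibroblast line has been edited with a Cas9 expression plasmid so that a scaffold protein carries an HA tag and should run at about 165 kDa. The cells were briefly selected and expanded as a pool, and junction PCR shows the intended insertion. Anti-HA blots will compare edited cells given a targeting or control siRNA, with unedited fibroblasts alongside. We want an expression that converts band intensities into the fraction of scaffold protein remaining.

First check whether the plasmid's Cas9 carries HA, and if so, add cells expressing that Cas9 without the tagged scaffold. The need follows from what the antibody counts.

After correction for background and loading, intensity is I = T + C, where T comes from the target and C from any persisting Cas9 that migrates with it. If a fraction f of the target survives and Cas9 is unchanged, the treated-to-control ratio is

R = (fT + C)/(T + C).

Thus R overstates f whenever C is appreciable. With C = T, perfect silencing gives R = 0.5. Unedited cells have T = C = 0 and cannot distinguish the terms.

The added control has T = 0, so provided full-length Cas9 is visible, it shows where C runs. Expect roughly 160–170 kDa. A presumed 95 kDa fragment can also occur in malaria parasites, but evidence is slim, so inspect your whole membrane.

Cas9 levels differ between lines, so do not subtract the control's intensity. Instead, make C zero by measuring a resolved, siRNA-sensitive band absent from both controls, or by using a scaffold-specific antibody or verified Cas9-free clone. Then f = R.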